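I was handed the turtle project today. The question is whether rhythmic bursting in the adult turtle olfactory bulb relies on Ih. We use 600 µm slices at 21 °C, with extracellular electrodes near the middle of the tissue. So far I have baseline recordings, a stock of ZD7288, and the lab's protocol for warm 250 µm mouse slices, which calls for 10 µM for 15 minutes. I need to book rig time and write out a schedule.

The usual move would be to copy the 15-minute application, but that could leave much of the current intact in the middle of a thick, cool slice. I might then call the bursting resistant without ever having removed Ih. Adult spinal slices under similar conditions can need 70–90 minutes. The evidence for that is slim, and my slices are thicker, so I should measure the timing myself.

I'll clamp a few cells at the electrode depth, keeping temperature and flow the same. Stepping from −60 to −130 mV for 1.5 seconds gives me Ih as steady-state minus instantaneous current. Wherever 1 − I(t)/I(baseline) plateaus near full block, that becomes my exposure.

For now I'll book three hours per slice. Baseline runs to minute 10, synaptic blockers alone to minute 40, and added ZD7288 to minute 130. For units still active in synaptic blockers, I'll compare minutes 125–130 with 35–40 and call a rate of one fifth or less inhibited.

Such long runs need matching vehicle recordings and waveform checks. Even then, off-target effects mean that silence would only support Ih dependence.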